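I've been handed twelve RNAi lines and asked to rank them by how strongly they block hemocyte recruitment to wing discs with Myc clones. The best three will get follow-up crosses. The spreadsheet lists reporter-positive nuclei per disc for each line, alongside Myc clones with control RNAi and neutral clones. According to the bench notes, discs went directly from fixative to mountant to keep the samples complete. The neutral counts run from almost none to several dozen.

Before ranking anything, I need a dependable gap between my two controls. These unwashed counts include loosely attached cells, so my top hit could just be the line that happened to carry fewest.

My instinct is that washing would bias things, because genotypes would lose cells unequally. But recruited hemocytes appear to hold tighter, so that inequality is the readout I need. I can't simply wash hard either, or every line will look like a suppressor.

I'll fix new control discs in 4% paraformaldehyde for 30 minutes at room temperature, then sample both genotypes after zero through five 10-minute washes, gently rotating in PBS with 0.1% Tween-20. I expect three or four to leave neutral discs uniformly sparse and Myc discs still populated. Experience elsewhere is inconsistent, so I must see that gap myself.

Then I'll lock in the handling, record it, and dissect all lines afresh alongside both controls. Using mean counts, suppression = (Myc control − knockdown) / (Myc control − neutral). I'll rank with confidence intervals and specify wash-resistant hemocytes, since a hit might affect either arrival or grip.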